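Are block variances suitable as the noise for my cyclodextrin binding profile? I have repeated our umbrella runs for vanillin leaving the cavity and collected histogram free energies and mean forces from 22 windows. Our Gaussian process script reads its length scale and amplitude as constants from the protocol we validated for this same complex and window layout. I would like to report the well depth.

Yes, go ahead with them. Fixing noise at sampling variances becomes risky when you also learn the kernel, because the fit can shorten its length scale to chase model mismatch. In that case you would infer a histogram variance and a force variance too. Your length scale is a constant already validated for this complex, so it cannot collapse. Put the block variances on the covariance diagonal, handle the window offsets as usual, and measure the well depth from the unbound plateau. State that the error bars are conditional on those kernel settings.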